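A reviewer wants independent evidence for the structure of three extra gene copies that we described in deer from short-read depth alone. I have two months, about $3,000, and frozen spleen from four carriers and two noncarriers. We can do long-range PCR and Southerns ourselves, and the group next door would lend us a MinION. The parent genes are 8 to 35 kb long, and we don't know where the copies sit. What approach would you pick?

Borrow the MinION and sequence whole genomes. Long reads can reveal both structure and insertion sites, whereas PCR needs flanks you don't yet know.

Pick one animal carrying all three copies, if possible, and budget roughly $2,500 for two flow cells and ligation reagents, checking current prices. Extract gently, remove short fragments and aim for a read N50 of 20 to 30 kb. With washing and reloading, 20 to 40 Gb is a reasonable total, or about 7 to 14x. A heterozygous copy gets half that, usually enough for junctions, though perhaps not for spanning 35 kb. Spleen is rich in nucleases, so keep it frozen until lysis and check DNA size before ordering.

Meanwhile, search your short reads for clipped reads, discordant pairs and exon-to-exon joins, which may give you junctions for free. Map the long reads with minimap2, call with Sniffles2 and inspect the three loci by eye. If you called any copy intronless from exon-only depth, look for divergent introns, since short reads can fail to align to these and make a complete duplicate resemble a retrocopy. Standard long-read alignment can also miss true retrocopies, so seek directly joined exons in a separate splice-aware pass with GMAP, including clipped and unmapped reads. Then amplify across each junction in all six deer and Sanger sequence the products. Aim to finish the nanopore runs by week four.

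Adaptive sampling on the parent genes plus generous flanks is worth trying if early coverage looks thin. If the copies form long arrays or end in repeats, use Southerns to compare fragment sizes and dosage between carriers and noncarriers.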